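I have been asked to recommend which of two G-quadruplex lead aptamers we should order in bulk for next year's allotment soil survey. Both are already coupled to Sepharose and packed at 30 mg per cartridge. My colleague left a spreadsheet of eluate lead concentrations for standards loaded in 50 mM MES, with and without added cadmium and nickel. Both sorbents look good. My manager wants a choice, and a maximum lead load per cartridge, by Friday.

My recommendation depends on whether these numbers belong to the aptamers at all. In MES, DNA and its support pick up divalent metals regardless of sequence, so I could be ranking background binding and then calling it capacity. Steady lead recovery with competitors present does not help either, because nobody measured where the competitors went.

Changing the medium comes first. Potassium saline might tidy the eluate while leaving lead bound to any DNA. I will use magnesium chloride alone, which probably covers the indiscriminate sites, though the explanation is unsettled. Any extra ingredient would need retesting.

1. I will dissolve MgCl₂ hexahydrate at 1.02 g/L to give 5 mM, adjust to pH 6.0 and keep it at 4 °C through washing.
2. I will add a poly-T cartridge as the control. A scrambled aptamer would still have neighbouring guanines.
3. Each cartridge gets 5 mL for conditioning, then 1 mL of medium containing 30 ng each of lead, cadmium, cobalt, nickel and zinc. Our stocks are acidic and nothing buffers them, so I must recheck pH.
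4. I will wash with 5 mL, since 1 mL blurs the difference from the control.
5. Release is slow, so I will elute at room temperature with three 250 µL portions of 1 mM EDTA, pH 6.0, stopping seven minutes for each.
6. For every metal in flow-through, wash and eluate, I will compute 100 × concentration × fraction volume / mass loaded.

I am looking for roughly 80% lead from an aptamer, around 10% from poly-T and under about 15% of each competitor. A high control means more washing or another look at the medium.

Only then will I raise the load until recovery drops, probably at a few hundred nanograms, and favour the selective sorbent with more capacity. My recommendation must mention that soil copper will accompany lead and that real extracts still need spike checks.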